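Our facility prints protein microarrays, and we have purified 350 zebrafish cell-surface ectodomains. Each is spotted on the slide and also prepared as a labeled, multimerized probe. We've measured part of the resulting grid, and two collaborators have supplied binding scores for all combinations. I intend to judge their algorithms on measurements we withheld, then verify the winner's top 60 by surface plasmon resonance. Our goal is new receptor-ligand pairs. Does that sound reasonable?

Yes, once you separate the cells where probe and spot are the same protein. Homophilic binding is common among surface proteins, so that thin diagonal is likely to be much richer in hits than the remaining grid. An algorithm that favors it could win your benchmark and pass plasmon resonance while supplying almost no pairs of different molecules. Changing instruments cannot remove binding that is real.

Measure the imbalance by dividing positives by pairs tested, once for identical pairs and once for the rest, counting reciprocal orientations as one pair. Then see how many of each collaborator's top 60, and of their hits, are identical pairs.

Build two scoreboards from the withheld measurements. The one for receptor-ligand discovery contains only different-protein pairs, ranked afresh, with top-60 precision and precision-recall area. Add a ranking by the product of known partner counts to expose reliance on hubs. The homophilic scoreboard compares each algorithm with random selection and selection by partner count.

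Let the first scoreboard choose the winner, and take its best different-protein candidates to the instrument with positive and random reference pairs.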